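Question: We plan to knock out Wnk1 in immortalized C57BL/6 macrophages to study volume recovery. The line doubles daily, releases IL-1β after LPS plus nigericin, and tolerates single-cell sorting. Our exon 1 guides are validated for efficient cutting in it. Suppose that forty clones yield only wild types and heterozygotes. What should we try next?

Best answer: Most people would blame the guides, but yours cut well in these cells. Consider instead how long a cell must multiply before you can genotype it.

Whenever growth separates a change from its measurement, the individuals most harmed drop out of the count. T cell cultures carrying an HIV reporter lose integrated copies within a week, probably because cells expressing viral genes are outgrown, so a late sample understates how many were made.

Your colonies are a late sample too. Macrophages without WNK1 lose more chloride and potassium, which promotes NLRP3 activation, and your nigericin response shows that this pathway works. Nulls probably arise and then die by pyroptosis, making good editing look like failure. Picking earlier or keeping slow growers wouldn't remove that pressure.

Change the parent. Stable Wnk1 loss appears to be selected against in immortalized macrophages with an intact inflammasome, whereas about one clone in five is null in lines lacking NLRP3, ASC or caspase-1. Edit one of those, screen 30–40 clones, and confirm by sequencing and immunoblot. If you later need the inflammasome, expand floxed Wnk1 CreERT2 macrophages, give 4-hydroxytamoxifen for 48 hours, and assay promptly without cloning.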